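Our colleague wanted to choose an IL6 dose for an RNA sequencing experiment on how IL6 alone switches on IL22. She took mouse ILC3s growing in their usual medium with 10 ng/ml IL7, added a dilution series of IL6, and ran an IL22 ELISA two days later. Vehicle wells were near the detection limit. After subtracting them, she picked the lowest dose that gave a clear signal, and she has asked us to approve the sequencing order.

Hold the order, because her chosen dose may work only with IL7 present. IL7 can amplify IL6-induced IL22 while inducing almost none itself. That extra output appears only in stimulated wells, so subtraction leaves it in, and the sequencing could credit IL6 with a response that takes two cytokines. Evidence for this synergy is limited to one mouse lymphoma line, so she needs to check her ILC3s.

She should wash the cells and test 0, 1, 10 and 50 ng/ml IL6, prepared in IL7-free medium, with and without IL7 restored. Both arms need 10 ng/ml IL23 as a positive control. At 24 hours, and at 48 if the cells stay healthy, she should measure IL22 and count live cells. After subtracting each arm's own baseline, a consistently larger response with IL7, also seen per live cell, points to synergy.

She can then pick her sequencing dose from the IL7-free curve. If those cells die or stop responding to IL23, she should keep the least IL7 that sustains them and describe the sequencing results as conditional on it.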